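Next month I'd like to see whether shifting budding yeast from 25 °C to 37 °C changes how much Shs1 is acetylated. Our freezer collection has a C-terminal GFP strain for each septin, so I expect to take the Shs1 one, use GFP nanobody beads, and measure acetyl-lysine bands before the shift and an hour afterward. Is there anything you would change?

Thaw the Cdc11-GFP strain instead. Putting GFP on the end of Shs1 greatly reduces its acetyl-lysine signal, and even triple-HA does so, which could make it look barely modified at either temperature. Your same beads will bring down untagged Shs1 along with Cdc11-GFP.

Purify the complexes before and after warming, with an shs1 deletion control to show which band is Shs1. Blot part of each sample and silver-stain the rest. Judge the temperature response from the native band's acetyl-lysine signal divided by its stained amount.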